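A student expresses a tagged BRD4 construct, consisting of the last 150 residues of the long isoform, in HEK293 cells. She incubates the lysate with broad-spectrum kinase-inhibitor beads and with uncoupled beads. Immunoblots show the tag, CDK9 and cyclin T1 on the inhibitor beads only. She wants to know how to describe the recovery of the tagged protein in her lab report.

Report the tagged protein as probably captured through CDK9-cyclin T.

Question 1. When would that reading be unsafe?

It is unsafe when inhibitor beads enrich intact BRD2, BRD3 and BRD4 together. Their bromodomains can bind kinase inhibitors, making them putative direct binders even with CDK9 present.

Question 2. Why does it hold here?

Her fragment contains neither bromodomain, but retains the motif that recruits CDK9-cyclin T.

Question 3. What routine check would strengthen it?

She can titrate a selective CDK9 inhibitor into the lysate. The tag should leave the beads alongside CDK9.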